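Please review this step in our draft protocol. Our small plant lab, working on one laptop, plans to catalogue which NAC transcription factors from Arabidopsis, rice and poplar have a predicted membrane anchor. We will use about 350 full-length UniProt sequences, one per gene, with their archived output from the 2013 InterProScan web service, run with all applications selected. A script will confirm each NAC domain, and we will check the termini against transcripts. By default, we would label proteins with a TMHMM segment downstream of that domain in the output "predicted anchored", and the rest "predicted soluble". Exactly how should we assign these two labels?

My two labels rest on different evidence. "Predicted anchored" requires a reported helix, whereas "predicted soluble" follows from a missing line of output, so I need to know what could make that line go missing.

A truncated gene model could lose a C-terminal anchor, but the transcript check covers that. Using one sequence per gene misses alternative isoforms, which only limits the catalogue's scope. TMHMM can mistake a signal peptide for an anchor, but requiring the helix to follow the NAC domain excludes this. It can also miss marginal tail anchors, a limitation I accept in labels that are explicitly predictions.

That leaves InterProScan itself, which does more than pass sequences to predictors. To save computation, it recognizes sequences it already knows and returns precalculated matches, and unmodified UniProt sequences are exactly the ones likely to take that route. My recollection is that the stored matches in older versions covered the InterPro member databases but not necessarily TMHMM. I am unsure whether the 2013 service then ran TMHMM separately, so selecting all applications does not convince me that every sequence was examined. The NAC domain check would pass either way. Even finding some TMHMM hits in the archive would not settle it, since those could come from sequences that missed the lookup and were calculated afresh.

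My concern rests on that uncertain recollection, but running 350 proteins takes minutes on a laptop, less than reconstructing the old service's behaviour.

Because the archive could make untested proteins look soluble, I would use it only for the NAC coordinates and run standalone TMHMM on all the transcript-checked sequences. I would assign "predicted anchored" when that run places at least one helix downstream of the NAC domain, and "predicted soluble" only when a completed result shows none there.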